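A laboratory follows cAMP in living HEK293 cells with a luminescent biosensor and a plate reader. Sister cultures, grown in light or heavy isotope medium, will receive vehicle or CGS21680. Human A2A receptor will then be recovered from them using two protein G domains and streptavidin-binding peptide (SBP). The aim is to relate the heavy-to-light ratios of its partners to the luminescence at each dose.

Light output depends on a chain of events: agonist binds, receptor activates Gs, and cAMP accumulates. In a simple operational model, EC50 = KA/(1 + τ), where KA is the agonist dissociation constant and τ is proportional to receptor number multiplied by coupling efficiency. The maximum response is proportional to τ/(1 + τ).

Three things follow. Antagonist affinity appears in neither expression, so it cannot certify signalling. Extra receptors can offset poor coupling. Also, when τ is large, potency can fall considerably while the maximum barely moves.

A cassette on the cytoplasmic side sits where coupling happens, even if the tail is long. On the A2A C-terminus, expect this one to raise EC50 about 20-fold with unchanged antagonist affinity, although reduced coupling is an inferred explanation. The short N-terminus, which has no signal peptide, accepts it with normal signalling. These facts set the procedure.

1. After the promoter, Kozak sequence and start codon, place both protein G domains, a TEV site, SBP and the complete receptor with its own stop codon. Cleavage will leave SBP attached.
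2. Hold receptor number constant. Determine Kd and Bmax by antagonist saturation binding in about three stable clones, and choose untagged controls with similar expression.
3. Record full CGS21680 curves without saturating the sensor. Require comparable maxima and EC50(tagged)/EC50(untagged) near one, relative to clonal variation.
4. Extract membranes with 0.1–0.5% dodecyl maltoside at 4:1 to 8:1 detergent to protein by mass. Clarify, dilute to 0.1–0.2%, bind to IgG, cleave with TEV, bind to streptavidin and elute with biotin. Treat untransfected cells identically.
5. Measure surface delivery, because the isotope ratios also include partners of immature receptor inside the cell.

This validates cAMP signalling only. Support for the placement comes from human A2A in HEK293 cells, so compare both ends for an untested receptor.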